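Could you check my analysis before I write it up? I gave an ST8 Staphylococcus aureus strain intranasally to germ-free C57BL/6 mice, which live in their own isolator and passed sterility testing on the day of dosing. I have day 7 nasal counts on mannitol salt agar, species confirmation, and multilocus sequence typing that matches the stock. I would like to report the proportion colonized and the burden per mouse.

Your existing data are enough. A matching sequence type can mislead in conventional purchased mice, which may arrive with their own S. aureus, even ST8, and yield only that resident after a failed inoculation. Those animals need shipment screening and finer typing. Yours were verified germ-free and kept in their own isolator, so there was no resident to mistake for your strain.

Divide the number of culture-positive mice by the number inoculated. Calculate each burden from the colony count, dilution and fraction of the sample plated, and state your detection limit.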